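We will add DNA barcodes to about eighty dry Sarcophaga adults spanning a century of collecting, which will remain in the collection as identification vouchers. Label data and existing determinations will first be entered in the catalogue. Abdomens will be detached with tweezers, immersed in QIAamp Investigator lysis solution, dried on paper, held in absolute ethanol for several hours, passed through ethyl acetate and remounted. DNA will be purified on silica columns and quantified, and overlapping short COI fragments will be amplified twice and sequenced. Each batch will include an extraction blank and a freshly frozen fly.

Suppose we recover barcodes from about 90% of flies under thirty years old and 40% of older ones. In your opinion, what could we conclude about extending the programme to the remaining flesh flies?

Because these flies must remain vouchers, the yield only matters if they are still identifiable afterwards. Lysis could conceivably spoil the checkerboard dusting, bristles or terminalia. However, proteinase and detergent digest soft tissue and largely spare sclerotized cuticle. The dusting comes from fine cuticular hairs, which look dark when wet or greasy, and your ethanol and ethyl acetate steps remove water and grease and help them dry unmatted. The male genitalia, which carry most species characters, routinely withstand harsher clearing in potassium hydroxide. You may lose an occasional bristle in handling, but damage sufficient to prevent identification is unlikely, and the head and thorax stay untreated.

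Contamination could also inflate the success rate, since a trace from the fresh fly or an earlier PCR can outcompete degraded DNA. To explain much of your 40%, though, it would have to escape the blanks, recur in both amplifications and give consistent overlaps. It would also tend to show as the control's sequence or as conflicts with your recorded determinations. If those checks are clean, the decline with age is just what DNA fragmentation would lead you to expect.

I would conclude that the programme is worth extending with this method. For similarly preserved flesh flies, expect roughly nine barcodes per ten younger specimens and four per ten older ones. If your eighty split about evenly, the older figure is uncertain by roughly fifteen percentage points either way, and the very oldest flies will probably fall below that group's average. Start with recent, confidently determined males of each species, then use older specimens where they fill gaps in species or geographic coverage. Those that fail to yield a barcode should still be usable morphological vouchers.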